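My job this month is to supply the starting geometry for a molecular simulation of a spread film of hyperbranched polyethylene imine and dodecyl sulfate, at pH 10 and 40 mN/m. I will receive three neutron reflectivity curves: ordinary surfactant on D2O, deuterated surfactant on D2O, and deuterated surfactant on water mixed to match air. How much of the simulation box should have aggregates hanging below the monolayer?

The box will inherit whatever coverage I fit. In these films, deuterated surfactant on D2O shows no resolvable patches, while the other two combinations jointly give about 40% coverage, for reasons still unsettled. So I'll compare one shared coverage with fits that free each curve in turn, allowing zero. I'll separate a curve only if that clearly helps and other plausible polymer profiles and proton exchange fractions cannot rescue the shared fit. Blaming deuteration would take independent confirmation by ellipsometry. I'll build the box from the surviving fit and state which curves support it.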